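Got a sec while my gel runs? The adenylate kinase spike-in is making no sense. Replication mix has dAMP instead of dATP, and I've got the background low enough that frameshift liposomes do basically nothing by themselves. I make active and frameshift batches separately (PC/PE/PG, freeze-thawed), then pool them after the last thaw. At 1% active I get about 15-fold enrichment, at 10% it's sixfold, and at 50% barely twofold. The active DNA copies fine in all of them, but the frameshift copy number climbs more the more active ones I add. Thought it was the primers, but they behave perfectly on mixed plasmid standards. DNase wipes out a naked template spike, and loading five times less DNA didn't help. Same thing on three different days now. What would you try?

I'd remake both batches with 30 mol% cholesterol, scaling the phospholipids down proportionally. The rising frameshift copy number suggests that dADP or dATP from active liposomes is feeding their neighbours, which loading less DNA won't prevent. Freeze-thawed membranes like yours may pass nucleotides despite their charge, and cholesterol tightens the packing. It may only partly stop the transfer, so compare both membranes on enrichment and active DNA yield.

Check the arithmetic too, though. If enrichment means final active fraction divided by starting fraction, twofold is the ceiling at 50%. A constant 15-fold advantage would give about 13-, 6- and 1.9-fold, almost exactly your results. Recalculate using active-to-frameshift ratios, since the selection may be healthier than it looks. That ceiling can't explain a rise in absolute copies per input frameshift template, so I'd run the membrane comparison and these tests at 50% active, with each batch alone as controls:

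1. Test cross-feeding by adding apyrase outside, starting around 1 U/mL. Frameshift amplification should fall while active amplification survives. If both collapse, you're probably draining shared nucleotides too, so instead dilute the liposomes tenfold in matched outer solution.
2. Test for escaped kinase by adding proteinase K outside at about 0.1 mg/mL. Enzyme from burst liposomes could make dADP in the outer solution. Inactivate the protease before your DNase step.
3. If neither helps, check for fusion by giving the batches different membrane dyes and looking for double-labelled vesicles. Magnesium can aggregate PE/PG membranes, and 1 to 2 mol% PEG-lipid usually reduces that.

The most direct confirmation is to give frameshift-only liposomes a 3 kDa filtrate of the outer solution from an incubated active batch. Use frameshift filtrate as the negative control and external dATP as the positive. Replication with the active filtrate implicates a small molecule. Your separate batches and existing controls already argue against co-encapsulation, primer bias and free DNA.

If leakage persists with cholesterol, match the osmolarities, wash after the last thaw, incubate dilute and stop earlier, since producers should have a head start. Emulsion transfer is the fallback if freeze-thawed membranes stay leaky. Meanwhile, 15-fold at 1% is good enough to start a library if it holds with premixed templates, as cross-feeding matters most once actives become common.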